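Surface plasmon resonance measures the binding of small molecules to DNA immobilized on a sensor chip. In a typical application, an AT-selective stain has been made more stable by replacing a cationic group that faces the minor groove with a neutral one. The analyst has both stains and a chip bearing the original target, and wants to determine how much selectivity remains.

The chip must also carry sites that the original stain rejects. One group can supply both attraction to AT pairs and exclusion of GC pairs, so deleting it may reverse selectivity. A weak response at the original target could conceal stronger binding elsewhere.

Immobilize matched single-site duplexes with zero, one and two GC substitutions. Titrate both stains in the same buffer, fit dissociation constants, and calculate Kd(GC)/Kd(AT) for each. A ratio that moves from above one to below one shows reversal. Precedent is limited and comes from crosslinking, so rely on the measured ratios.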